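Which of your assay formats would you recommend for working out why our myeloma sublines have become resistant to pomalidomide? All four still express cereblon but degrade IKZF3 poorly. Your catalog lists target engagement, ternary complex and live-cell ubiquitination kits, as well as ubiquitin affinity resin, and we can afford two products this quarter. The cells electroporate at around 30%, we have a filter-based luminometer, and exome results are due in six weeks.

I would buy the live-cell ubiquitination kit and the ubiquitin affinity resin, because both report on your cells' own cereblon. Target engagement and ternary complex assays generally supply tagged wild-type cereblon, which could mask the defect.

Your 30% electroporation should suffice, since only transfected cells give signal. Before ordering, check your filters against the kit, typically 460 nm and a 600 nm long-pass for BRET. Compare parental and resistant cells using tagged IKZF3 and 0.01 to 10 µM pomalidomide over one to four hours.

For the resin, pretreat about ten million cells with 10 µM MG132 for 30 minutes, then add 1 µM pomalidomide or DMSO for two hours. Lyse with 20 mM N-ethylmaleimide to preserve the chains, and blot the pulldown for IKZF3.

The sublines may differ, so check each for these causes, likeliest first:

1. Cereblon is reduced, mutated or misspliced, which can all leave a band on a western. Both assays will be weak, and wild-type CRBN should restore the response. Quantify the protein against parental dilutions and Sanger sequence the cDNA now, watching for exon 10 skipping.

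2. Supporting machinery, such as CUL4, DDB1, UBE2G1 or the COP9 signalosome, is impaired. Ubiquitination will be weak or the chains short, and extra CRBN should rescue poorly, although signalosome loss can itself lower cereblon. Blot for these and restore whatever is missing.

3. IKZF3 has a degron mutation. The wild-type reporter will be ubiquitinated while endogenous IKZF3 is not, and IKZF1 should still degrade. Confirm by sequencing.

4. The block follows ubiquitination. If both assays look normal, examine p97 and proteasome function.

Run the IKZF1 blot first, since it costs almost nothing. For rescues, cotransfect CRBN with the reporter, because untransfected cells would obscure the effect on a western.

If your filters are unsuitable, buy only the resin and spend the remainder on sequencing. Target engagement becomes worthwhile next quarter if you find a CRBN variant to build into it.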